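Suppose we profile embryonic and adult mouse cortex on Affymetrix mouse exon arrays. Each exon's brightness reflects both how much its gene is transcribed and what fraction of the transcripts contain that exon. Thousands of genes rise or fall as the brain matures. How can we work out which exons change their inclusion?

A hasty subtraction could mistake expression for splicing. The splicing index is E − G, exon minus gene log2 change. With splicing unchanged, if G is k times E, the index equals G(1/k − 1). For k above one, rising genes show false skipping and falling genes false inclusion.

On human exon arrays, IterPLIER gene signals tend to outmove PLIER exon signals, and RMA removes the resulting skew. Mouse arrays need checking. Use RMA at both levels, and proceed to RT-PCR if the index's correlation with G is within about 0.1 of zero and calls are balanced in both directions.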